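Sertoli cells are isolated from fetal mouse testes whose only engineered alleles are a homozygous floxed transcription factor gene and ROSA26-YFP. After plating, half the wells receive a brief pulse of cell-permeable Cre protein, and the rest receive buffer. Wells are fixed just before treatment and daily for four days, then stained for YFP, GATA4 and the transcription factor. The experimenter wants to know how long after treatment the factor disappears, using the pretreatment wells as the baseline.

Let a be the time Cre becomes available, r the wait for excision, and d the time needed for existing RNA and protein to decay. Protein disappears at T = a + r + d. Observing loss therefore places only an upper bound on a.

This matters when a transgene supplies Cre and a is borrowed from the literature. AMH-Cre, commonly dated to E14–15, can label nearly all Sertoli cells by E12.5 and remove a protein about a day later. Its timing is inconsistent across labs, so users must check stages before E12.5 to bracket onset.

Here the cells have no Cre gene. The enzyme arrives with the pulse, so a = 0 and T = r + d. The pretreatment wells are a valid baseline, and the usual analysis applies.

For each day, divide the number of YFP-positive Sertoli cells lacking the factor by the number of YFP-positive Sertoli cells. Confirm that buffer wells retain staining. Report median loss as falling between the last sample below one half and the first above it, measured from treatment.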